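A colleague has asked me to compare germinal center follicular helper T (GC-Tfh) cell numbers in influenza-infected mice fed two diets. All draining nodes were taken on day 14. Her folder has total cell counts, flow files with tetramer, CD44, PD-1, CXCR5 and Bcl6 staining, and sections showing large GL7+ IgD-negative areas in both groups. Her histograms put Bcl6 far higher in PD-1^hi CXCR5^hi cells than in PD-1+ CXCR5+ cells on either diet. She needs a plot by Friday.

Ordinarily I would count PD-1^hi CXCR5^hi Bcl6-positive cells, a shortcut that misleads when sampling precedes GC formation. Around days 6–7 of influenza, that gate can be well populated by cells whose Bcl6 merely matches the intermediate population. Calling them GC-Tfh puts their arrival too early.

These nodes, though, come from day 14, around the GC peak. The sections show GCs on both diets, and Bcl6 in the high gate is plainly above the intermediate level. The standard label is justified, and I can go ahead.

I'll gate live, single, tetramer-binding CD44^hi CD4+ cells, draw one PD-1^hi CXCR5^hi Bcl6-positive gate, and apply it to every file. Multiplying its fraction of live cells by the node's live cell count gives the number per mouse. I'll plot numbers and frequencies by diet, with one point for each animal.

Labs report mixed results on how Bcl6 tracks this gate, so it deserves a look in one's own samples. Her histograms already provide that check, and I need no extra harvests.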